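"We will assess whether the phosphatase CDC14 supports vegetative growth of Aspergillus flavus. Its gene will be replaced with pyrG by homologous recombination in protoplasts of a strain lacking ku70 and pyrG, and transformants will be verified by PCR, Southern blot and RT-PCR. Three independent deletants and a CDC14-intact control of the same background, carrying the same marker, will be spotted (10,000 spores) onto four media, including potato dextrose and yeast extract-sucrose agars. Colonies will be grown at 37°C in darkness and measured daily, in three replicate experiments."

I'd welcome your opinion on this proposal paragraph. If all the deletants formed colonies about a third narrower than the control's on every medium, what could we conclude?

Let's follow the fungus through the procedure. First we digest its wall, hold it in osmotic support, add DNA and make it regenerate. That stress could leave a survivor with an unrelated mutation that slows growth. To explain our result, though, similar defects would have to arise in three independent deletants and spare the control. With ku70 loss suppressing random integration and the Southern blot checking the replacement, that is very unlikely. Temporary injury will be long gone once we have purified the strains and collected fresh spores.

Next, a spore lands on agar and needs pyrimidines. Could pyrG be expressed poorly at its new location? Our control carries the same marker, which removes the main nutritional mismatch. A remaining position effect would have to limit growth to much the same degree on four different media. That is unlikely, although a plate supplemented with uridine and uracil would check it cheaply.

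Over the following hours, the spore swells and germinates, and its hyphae then extend for days. If mutant spores germinate late, we could mistake a delayed start for slower growth. But with 10,000 spores, a modest loss of viability barely changes the starting front, and a one-third deficit after four or five days would require a delay of roughly a day or more. Our daily measurements will show the difference, since a delay shifts the diameter curve while slower extension reduces its slope.

We could therefore conclude that CDC14 supports normal vegetative growth of A. flavus, measured as colony expansion at 37°C on these media, while being dispensable for viability under those conditions. The paragraph is sound as written. Restoring the gene would add confirmation, but the independent deletants and matched control already make a good case. Diameter alone would not tell us the change in biomass or which cellular process is affected.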